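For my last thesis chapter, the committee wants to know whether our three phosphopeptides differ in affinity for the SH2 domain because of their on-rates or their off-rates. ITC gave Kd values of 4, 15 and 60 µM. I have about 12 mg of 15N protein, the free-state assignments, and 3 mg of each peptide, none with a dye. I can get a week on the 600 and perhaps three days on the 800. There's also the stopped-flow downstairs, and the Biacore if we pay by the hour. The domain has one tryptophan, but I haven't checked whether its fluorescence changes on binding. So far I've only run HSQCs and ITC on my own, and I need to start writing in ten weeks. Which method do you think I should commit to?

Commit to HSQC titrations with lineshape analysis in TITAN. You already know the experiment, and these affinities will probably give measurable exchange broadening. Fit the off-rate, then divide by your ITC Kd for the on-rate.

Use about 100 µM protein and 10 to 12 points per peptide, reaching three equivalents for the tightest and eight for the weakest, in your ITC buffer and at the same temperature. Allow a day each on the 600. Fit the 15 µM peptide first, and save the 800 for any poorly constrained rate.

If the tightest exchanges too slowly to fit, use ZZ-exchange at half saturation. Stopped-flow is a useful cross-check if the tryptophan responds, though the rates may outrun it. I'd skip Biacore, as they're probably too fast.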